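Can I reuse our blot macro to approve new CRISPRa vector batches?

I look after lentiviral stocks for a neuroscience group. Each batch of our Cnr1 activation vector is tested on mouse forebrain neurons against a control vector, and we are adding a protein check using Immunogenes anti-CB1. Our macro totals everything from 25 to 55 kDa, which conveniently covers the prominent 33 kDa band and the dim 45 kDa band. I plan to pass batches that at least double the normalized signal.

Bands that depend on the same gene do not necessarily increase together, even when all of them disappear in a knockout. For this antibody and these cells, expect Cnr1 activation to boost the dim 45 kDa band around two- to fivefold, with little change in the prominent 33 kDa band.

Your macro could therefore reject good batches. It returns 1 + f(F − 1), where f is the upper band's baseline share and F is its fold increase. If that share were one-eighth, passing would take a ninefold rise.

Replace the wide window with two narrow ones, and write the 45 kDa window into your acceptance rule. Titrate lysate to make sure both are measured within their linear ranges. Have the macro normalize each window to loading, divide by its own control-vector mean and log both values.

Findings vary between labs, so validate the rule before setting a cutoff. Try a trusted batch on independent cultures, confirm that transcript increases, and back up the protein result with a different CB1 antibody.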